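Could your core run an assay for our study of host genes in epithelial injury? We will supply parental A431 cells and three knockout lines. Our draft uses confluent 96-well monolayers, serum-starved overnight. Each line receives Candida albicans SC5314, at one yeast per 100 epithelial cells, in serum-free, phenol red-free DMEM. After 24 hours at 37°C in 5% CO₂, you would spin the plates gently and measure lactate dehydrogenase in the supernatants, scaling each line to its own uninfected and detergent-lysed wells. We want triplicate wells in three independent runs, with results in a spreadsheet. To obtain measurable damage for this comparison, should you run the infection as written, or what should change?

The inoculum is the feature most open to challenge. A confluent well holds several tens of thousands of cells, so it will receive only a few hundred yeast. That would be inadequate for a short exposure. Low-dose, day-long damage assays on oral squamous monolayers work because the fungus germinates, extends branching hyphae across many cells and delivers candidalysin where it invades. What matters is whether those conditions carry over.

They appear to. SC5314 filaments vigorously, and DMEM at 37°C under CO₂ supports hyphal growth without serum. A431 is a vulvar squamous carcinoma line with E-cadherin and abundant EGFR, both involved in fungal uptake, so there is no evident barrier to invasion. Twenty-four hours allows each founder to become a sizeable microcolony. A much heavier inoculum would increase release, but could push all four lines towards extensive lysis and compress the differences being sought.

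The readout is also suitable. Omitting serum removes a source of background lactate dehydrogenase, and omitting phenol red reduces optical interference. Prolonged starvation may cause some leakage, but confluent A431 cells should tolerate it, and each line's uninfected wells account for a more fragile knockout. Separate detergent maxima correct for differences in cell number and enzyme content. The fungus should contribute negligible activity, and gentle spinning removes loose cells and hyphae. Acidification severe enough to harm the enzyme is unlikely from so few founders in buffered medium.

Sampling a few hundred yeast introduces only about five or six percent variation in dose between wells. Triplicates can accommodate that, and three independent runs are reasonable for detecting substantial effects of the knockouts.

The infection should be run as written, at one yeast per 100 cells for 24 hours, with the proposed controls and replication. I am fairly confident that it will produce measurable damage in parental A431 cells while leaving room to see increases or decreases in the knockouts.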